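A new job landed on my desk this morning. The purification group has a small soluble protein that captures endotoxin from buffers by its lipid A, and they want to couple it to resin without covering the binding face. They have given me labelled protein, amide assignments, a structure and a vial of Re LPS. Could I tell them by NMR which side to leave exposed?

Peaks move according to the ligand a protein can reach, which may be a small part of what I weigh out. In fast exchange, the shift is Δδmax × [L]/(Kd + [L]), with [L] meaning free, accessible LPS. Their Re LPS is a poorly soluble rough form, so it could give me a blank even with detergent.

I'll therefore get clean smooth LPS. Its O-antigen is useful for spreading the material through water, whether or not this protein touches it.

My first point will be 0.1 mg/mL in the protein's own buffer, without detergent. At each dose I'll calculate I/I₀ against the protein alone. A capture protein might well ride on micelles and fade everywhere by 0.2–0.5 mg/mL, which would reveal no particular face. If the signals last, I'll move up to 0.8 mg/mL, calculate √(ΔδH² + (0.14ΔδN)²), and look for a patch above twice the shifts' standard deviation. I shouldn't expect saturation or quote a Kd.

These doses are borrowed from one transport system, so I'll suggest mutating the patch before anyone makes resin.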